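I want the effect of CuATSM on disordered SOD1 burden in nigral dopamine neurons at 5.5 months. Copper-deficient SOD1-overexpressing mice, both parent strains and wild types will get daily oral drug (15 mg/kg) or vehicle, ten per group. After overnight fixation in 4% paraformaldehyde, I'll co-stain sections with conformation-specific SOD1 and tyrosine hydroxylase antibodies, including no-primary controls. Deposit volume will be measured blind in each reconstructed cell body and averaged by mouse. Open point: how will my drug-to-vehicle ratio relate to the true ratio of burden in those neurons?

The quantity I want is deposit burden per dopamine neuron present at 5.5 months. One possible worry is that the groups will have different numbers of surviving neurons, particularly if CuATSM is protective. That would matter if I summed deposit volume across a field or the whole nigra, because a mouse retaining twice as many neurons would show twice the total at the same burden per cell.

My measurement does not work that way. Each cell body is reconstructed separately and the values are averaged within the mouse, so neuron number drops out. A mouse with 50 measured neurons averaging 4 µm³ scores the same as one with 100 averaging 4 µm³. Having fewer cells makes its mean somewhat less precise without pushing it up or down. Neurons that have already died are absent, but they are also outside the population I am describing.

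Fixation, antibody penetration and optical blur can all affect absolute volumes. Drug and vehicle tissue go through the same processing, so proportional effects should largely cancel in the ratio when imaging settings and thresholds are held constant. The no-primary controls establish background from autofluorescence and secondary antibodies, and blinding protects the outlining of cells and deposits.

I will calculate the ratio of drug to vehicle means within each genotype, with a confidence interval based on ten mice per group. Where deposits are near zero, as is likely in wild types, an absolute difference will be more informative.

The drug-to-vehicle ratio should therefore be a good estimate of the true ratio of burden in those neurons, within sampling error. A value of 0.5 would mean that treated mice carry about half as much disordered SOD1 deposit per dopamine cell body.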